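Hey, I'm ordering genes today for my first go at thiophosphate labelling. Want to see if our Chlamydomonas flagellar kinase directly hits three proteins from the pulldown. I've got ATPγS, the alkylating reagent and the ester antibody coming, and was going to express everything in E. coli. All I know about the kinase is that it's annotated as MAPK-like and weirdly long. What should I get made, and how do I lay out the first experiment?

I'd order the kinase domain with about 30 to 50 extra residues on each side where available, the full-length kinase if affordable, and inactive versions with the catalytic aspartate changed to alanine. That is safer than mutating the ATP-binding lysine, which can leave a divergent kinase partly active. Use AlphaFold to choose boundaries, keeping any helices that pack against the domain. Codon-optimise everything, since Chlamydomonas genes are very GC-rich, and put the kinases and all three candidates in a cleavable His-MBP vector. Plain ATPγS needs no gatekeeper mutation with purified proteins.

The main risk is inactive kinase, because MAPK relatives usually need activation-loop phosphorylation. Run a BLAST search before ordering, as a long flagellar one could belong to the MAK/ICK/MOK group, like LF4. These are activated by CCRK-type kinases (LF2 in Chlamydomonas), whereas classical MAPKs need a MAPK kinase, so consider ordering the likely activator too. Phosphomimetic substitutions rarely work for MAPKs. Express overnight at 16 to 18°C.

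First test activity on myelin basic protein, checking that your inactive version gives only background. Use 30 µl reactions with about 200 ng kinase, 2 µg substrate and 1 mM ATPγS in 25 mM HEPES pH 7.5, 100 mM NaCl and 10 mM MgCl₂, for 30 minutes at 30°C. Stop with 20 mM EDTA, alkylate with 2.5 mM p-nitrobenzyl mesylate for an hour at room temperature, and blot. Keep DTT at or below 0.5 mM, because it consumes the reagent.

Then run each candidate with active kinase, inactive kinase and no kinase. Add kinase alone, your positive control, and reactions lacking ATPγS or alkylator. A hit is a candidate-sized band seen only with active kinase. Check today that your constructs differ in size, since autophosphorylation can hide a substrate band.

If nothing labels, try adding 2 mM MnCl₂, or preincubate with ordinary ATP, plus the activator if you have it, and desalt before labelling. Failing that, immunoprecipitate tagged kinase from flagella, where it may already be activated, keeping the inactive control to reveal copurifying kinases.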